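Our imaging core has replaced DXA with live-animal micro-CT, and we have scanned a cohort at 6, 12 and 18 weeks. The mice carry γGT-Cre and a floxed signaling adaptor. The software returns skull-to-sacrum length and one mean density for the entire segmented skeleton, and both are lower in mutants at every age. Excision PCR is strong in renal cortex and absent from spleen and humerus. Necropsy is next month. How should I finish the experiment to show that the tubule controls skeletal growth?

Make the spine your priority at necropsy. Both software outputs include it, and γGT-Cre can be active there even when a long bone shows nothing. The humerus has a different embryonic origin from vertebrae and spinal cord, and a brief pulse of Cre in an embryo leaves permanent deletion. CT avoids projection artifacts, but malformed vertebrae still shorten the trunk and enter the skeletal average.

1. Reopen every scan now, including those of mice that look normal. Mark wedged or fused vertebrae, inspect tails in newborn litters, and give the fraction affected for each genotype.
2. Segment limbs and spine separately. Report limb length and density apart from the totals.
3. Collect renal cortex, humerus, lumbosacral vertebrae, spinal cord, tail vertebrae, intestine and endocrine organs into separate tubes, cleaning tools between tissues. Save serum and urine.
4. Run excision PCR on several mutants, including any with deformities. Check muscle for germline deletion, because a band from tail could reflect regional activity.
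5. If spinal samples are positive, flag both automated outputs as potentially confounded. Look for a systemic effect in excision-negative limb bones, supported by calcium, phosphate, PTH and FGF23. Local and renal effects can coexist.
6. Locate any spinal recombination with a Cre reporter in embryos and adults, and ask whether the labeled cells express your adaptor. Deletion may be harmless if they never use it.
7. Repeat the key measurements with an independent or adult-induced proximal tubule driver. Losing the skeletal defect while keeping comparable renal dysfunction suggests an extrarenal or developmental cause. If any cross uses a null allele, include Cre-negative null/flox controls.

This concern rests on bulk spine tissue and a single floxed gene, with the responsible cells unidentified, so your own samples must decide it. If you cannot collect spine, name the tissues tested and state that axial deletion has not been excluded.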